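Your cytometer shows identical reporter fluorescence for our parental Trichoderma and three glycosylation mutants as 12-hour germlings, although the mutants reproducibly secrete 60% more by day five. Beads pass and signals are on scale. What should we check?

I'd check the biology and timing first, as the instrument sounds fine. A 12-hour germling has barely begun secreting, and glycosylation changes may only pay off later, under heavy secretory load or through enzyme stability, release from the wall or altered growth. A 60% gain by day five needn't show this early.

In order, I'd look at these:

- Timing is the likeliest cause. Assay supernatants daily. If secretion only diverges after day two or three, germlings are too young. Induce parent and mutants on 2% cellulose for about 72 hours, then make protoplasts so they fit the flow cell. Filter and run them in 1 M sorbitol at low pressure. Even a surface-displayed reporter can leave usable signal after wall digestion. The best timing is uncertain, so try a later harvest if they still overlap.
- The reporter may measure the wrong thing. An intracellular reporter shows expression, and a displayed one shows what stays attached. If secretion rises while fluorescence stays flat even in late protoplasts, measure the supernatant instead.
- The mutants may simply make more biomass. Normalise secretion to dry weight, or to mycelial protein if residual cellulose is present, and compare pellet morphology.
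- Induction may be too weak. Run an untagged strain, an uninduced sample and a known bright control. If your strains match the untagged one, you are comparing autofluorescence, so try stronger induction, such as sophorose without glucose.

Compare within a narrow scatter and pulse-width gate, because ungerminated spores and clumps can hide a modest shift.

If no time point separates them, use 24-well deep-well cultures and a day-five enzyme assay, with at least three replicates per strain.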